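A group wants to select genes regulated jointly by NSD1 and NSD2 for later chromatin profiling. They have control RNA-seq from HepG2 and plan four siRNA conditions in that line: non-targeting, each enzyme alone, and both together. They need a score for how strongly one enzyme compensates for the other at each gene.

Write each log expression change from control as a real depletion effect plus an off-target effect. The NSD1 arm gives A + a, and the NSD2 arm gives B + b. The double gives A + B + I + a + b, where I is the interaction, assuming off-target effects add. Therefore:

I = double − NSD1 single − NSD2 single, apart from noise.

Both A and I require NSD1 to be present. In HepG2, its mRNA sits at roughly 1% of TBP or lower. Both terms are thus probably zero, and ranking by I would select noise and reagent interactions.

So measure the baseline before ordering libraries. Express each target as parts per million of the protein-coding total in two control datasets, compare with TBP, and flag values below about 1. Test the group's stock beside an expressing line by immunoblot and RT-qPCR, including a control without reverse transcriptase. Published HepG2 phenotypes cannot substitute for this.

Keep the design if a correctly sized NSD1 band disappears on knockdown. If NSD1 is undetectable, estimate I in cells expressing both enzymes.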